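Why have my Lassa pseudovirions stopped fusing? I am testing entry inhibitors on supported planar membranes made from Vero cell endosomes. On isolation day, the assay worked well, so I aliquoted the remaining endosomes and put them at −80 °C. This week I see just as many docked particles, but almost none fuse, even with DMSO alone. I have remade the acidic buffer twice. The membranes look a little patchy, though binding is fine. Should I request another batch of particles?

Suspect the frozen endosomes first. After thawing, they can form malformed membranes that no longer support fusion, even though docking is unchanged. Your patchy surfaces and failed DMSO control fit that pattern, so this week's runs say nothing about your inhibitors.

Make a new isolation and keep it at 4 °C. Try your existing particles on it while it is fresh, checking that the membrane is smooth and recording efficiency as fused particles divided by docked particles. If fusion returns, you do not need another batch.

You can then make membranes from the refrigerated stock for up to two weeks. Expect fusion to fall by around a quarter, which means scoring about a third more docked particles toward the end. That estimate has thin support, so follow the actual decline by repeating both checks with DMSO every session, and replace the stock if it loses much more.

Report inhibition as 1 − (treated efficiency / DMSO efficiency), with both values from the same day and preparation. Otherwise, ordinary aging will look like drug activity.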